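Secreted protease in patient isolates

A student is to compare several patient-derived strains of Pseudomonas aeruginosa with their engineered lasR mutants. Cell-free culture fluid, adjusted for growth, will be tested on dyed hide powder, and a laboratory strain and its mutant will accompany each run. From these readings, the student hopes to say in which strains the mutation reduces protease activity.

A quick reading would label every mutant with an unchanged hide value as unaffected, and could pass over badly deficient ones. For reasons still unknown, hide fails to register the loss in certain clinical backgrounds, even when the laboratory pair behaves as expected. Casein and elastin each reveal it in those same mutants.

Compare each mutant with its parent by clearing on skim milk agar or by Elastin-Congo Red. Rely on hide only for backgrounds and conditions in which a parallel test confirms that it shows the loss too. Everywhere else, let casein or elastin decide.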